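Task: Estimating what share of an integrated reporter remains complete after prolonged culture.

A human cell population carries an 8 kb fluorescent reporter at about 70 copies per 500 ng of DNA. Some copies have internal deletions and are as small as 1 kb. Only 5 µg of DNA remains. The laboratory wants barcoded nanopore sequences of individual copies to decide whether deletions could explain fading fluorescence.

Likely difficulty: The estimate depends on complete copies surviving amplification. Separating sizes first seems prudent if you compound guessed efficiencies over forty cycles, but that calculation greatly overstates bias in split PCR. Fractionation also loses material and gives each fraction its own recovery rate.

Action: Pre-amplify for six cycles, attach unique molecular identifiers in two, and bead-clean after each stage. Then, most importantly, amplify in four rounds of ten cycles with LongAmp Taq, extending for ten minutes at 65°C. Between rounds, use 1.0× beads and carry 10 µl of a 30 µl eluate into fresh mix. Expect bands up to full length.

Counting: Run about six independent reactions. Build consensuses by identifier pair, discard chimeras, and merge similarly sized sequences above 99.5% identity within each reaction. Divide complete sequences by all sequences recovered.

Limits: That share is provisional, since retained lengths do not prove unbiased abundance. Identical complete reporters merge and can be badly undercounted. Check the share by limiting dilution, which also misses some long copies, before blaming deletions.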